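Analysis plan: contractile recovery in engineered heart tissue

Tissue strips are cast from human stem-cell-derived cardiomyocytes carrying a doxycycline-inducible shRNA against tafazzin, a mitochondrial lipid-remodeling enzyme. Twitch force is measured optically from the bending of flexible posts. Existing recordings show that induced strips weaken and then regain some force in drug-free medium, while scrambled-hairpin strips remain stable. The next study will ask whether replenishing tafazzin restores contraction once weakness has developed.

Rationale. Washout ends both the silencing and exposure to a mitochondrial translation inhibitor. Because deficient strips may be unusually sensitive to that inhibitor, a hairpin × washout interaction cannot assign recovery to tafazzin. The main test will therefore hold doxycycline constant.

Construct and dose. A tafazzin cDNA recoded to resist the shRNA will be delivered by an AAV that transduces these cells. A pilot titration will identify the dose closest to uninduced protein levels, since excess protein could itself weaken contraction.

Allocation. Weakened strips will be randomized to tafazzin or empty vector, stratified by force and differentiation batch. Both arms will receive the original doxycycline concentration at every feed. Reference arms will comprise washout strips, drug-treated scrambled strips, uninduced strips and healthy strips given the restoring vector.

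Measurements. Force will be recorded weekly for up to twelve weeks, as culture stability allows. Sister strips harvested at allocation, in early recovery and at completion will provide tafazzin levels, cardiolipin profiles as a downstream marker, and cardiomyocyte counts.

Primary analysis. Using only the two randomized vector arms, we will fit:

final force = intercept + vector arm + force at allocation + batch + error.

The vector coefficient and its 95% confidence interval will estimate the benefit of restoration. A clear gain will be read as support for rescue by tafazzin.

Secondary analysis. Washout will be reported as a measure of reversibility. Recovery confined to that arm, especially if it precedes protein return, will suggest that doxycycline contributes to weakness. A null vector result will be interpreted only after reviewing transduction coverage, overexpression toxicity and cell loss before treatment.

Uncertainty. Selective drug harm is inferred from sparse mouse evidence, with conflicting findings elsewhere, and may not occur in these cultures. The analyst should check it by comparing doxycycline's effect on tafazzin-mutant and matched normal strips, neither carrying a hairpin.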